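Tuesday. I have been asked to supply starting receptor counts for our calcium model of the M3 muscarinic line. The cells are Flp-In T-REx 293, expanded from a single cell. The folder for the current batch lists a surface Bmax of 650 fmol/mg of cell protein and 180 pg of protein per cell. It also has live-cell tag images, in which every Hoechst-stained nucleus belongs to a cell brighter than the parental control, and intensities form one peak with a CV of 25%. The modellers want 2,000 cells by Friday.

Most people would convert Bmax to a mean and put a modest spread around it. Is there any reason for me to do otherwise?

That shortcut can fail in uncloned pools, where surviving the antibiotic says little about expression. Even with one integration site, a difficult receptor can be undetectable in some cells and abundant in others. A narrow curve then predicts too many responders, each with too few receptors. With an unstained pool I would compare several broad mixtures with the narrow model.

But this is a clone, and, decisively, the current batch stains as one tight positive peak. The cells were found by their nuclei, so dark ones would have been counted. Staining and binding both refer to the surface. The usual approach is right.

My mean is 0.602 × 650 × 180, or about 70,400 receptors per cell. A lognormal with the measured CV has σ² = ln(1 + 0.25²) = 0.061 and μ = ln(70,400) − σ²/2 = 11.13. I will draw 2,000 values, check their mean and CV, and send them over.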